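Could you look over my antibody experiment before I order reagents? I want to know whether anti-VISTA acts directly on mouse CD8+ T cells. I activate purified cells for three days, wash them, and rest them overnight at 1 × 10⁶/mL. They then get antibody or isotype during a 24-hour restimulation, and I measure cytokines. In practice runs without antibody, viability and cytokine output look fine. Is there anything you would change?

Change the overnight rest, because it will probably remove your antibody's target. Activated mouse CD8+ cells can express VISTA well, but below roughly 3 × 10⁶/mL it leaves the surface within 24 hours. Dense cultures retain it for at least 72 hours. A working antibody could look inactive, with activation wrongly blamed for the missing protein.

After each wash, count live cells and divide by 3 × 10⁶ to get the largest permissible volume in mL. Start with 6 × 10⁵ cells in 200 µL per well of a 96-well plate, and hold that density in all groups through both rest and restimulation. Monitor viability, and exchange part of the medium at constant volume as it yellows.

Stain for VISTA before the rest, at dosing and at harvest, against an isotype control. Use untreated parallel wells, since your test antibody may block detection. Unchanged cytokines tell you nothing if VISTA was absent.

The cutoff rests on one laboratory's work, so first try 0.5, 1, 2, 3 and 5 × 10⁶/mL and adopt the lowest that maintains staining and viability.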